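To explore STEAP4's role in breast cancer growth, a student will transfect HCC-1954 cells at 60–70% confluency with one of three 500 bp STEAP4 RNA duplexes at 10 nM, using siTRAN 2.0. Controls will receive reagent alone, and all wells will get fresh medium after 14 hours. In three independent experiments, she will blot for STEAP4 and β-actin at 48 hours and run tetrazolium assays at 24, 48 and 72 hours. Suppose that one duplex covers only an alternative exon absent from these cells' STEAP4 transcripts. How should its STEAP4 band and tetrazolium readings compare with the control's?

The expectation that a duplex with no target will do nothing comes from siRNAs of about 21 bp, which are short enough largely to escape mammalian antiviral sensors. Duplexes of several hundred base pairs work for silencing in worms and fly cells, which lack the vertebrate interferon system. Your student would be putting 500 bp duplexes into human epithelial cells.

At that length, double-stranded RNA can activate PKR, which inhibits translation, and OAS with RNase L, which degrades RNA. It also engages sensors such as MDA5 and TLR3, promoting interferon production and often apoptosis. None of this needs a matching transcript. Nonspecific stress from a short siRNA at 10 nM would usually be small, but 10 nM of this material is roughly 3 μg/mL, an ample dose for stimulating these pathways by transfection. Cancer lines can have weakened sensing, although HCC-1954 would need several pathways disabled to ignore it. Changing the medium at 14 hours will not remove RNA already inside.

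The reagent-only control experiences none of this. Nor will β-actin reliably correct for it, because actin is long-lived and can look steady while shorter-lived proteins decline. The STEAP4 band could therefore mimic specific knockdown, although its exact response depends on turnover and on inflammatory signalling, which can also induce STEAP4.

I would expect tetrazolium readings below the control's, possibly by 24 hours and more clearly at 48 and 72, much as with the two matching duplexes. The STEAP4 band will probably be weaker too, though that is less certain. Neither change would show that STEAP4 supports growth. She should check whether 500 bp really describes the duplexes and, if so, replace them with 21–27 bp siRNAs against expressed exons, including a matched non-targeting control and ideally a rescue with resistant STEAP4. Phospho-PKR or IFIT1 induction would confirm the antiviral response in any samples already treated.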